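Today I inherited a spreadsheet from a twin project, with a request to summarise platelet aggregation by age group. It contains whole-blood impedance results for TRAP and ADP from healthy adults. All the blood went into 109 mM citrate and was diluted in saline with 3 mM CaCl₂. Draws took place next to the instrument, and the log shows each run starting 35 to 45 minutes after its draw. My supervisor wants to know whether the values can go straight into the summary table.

My one question about this combination of tube and diluent is how long the blood stood. Had it been run at around five minutes, I would expect both agonists to read about a third low. For TRAP at that stage, plain saline would probably have been the better choice, because it already gives its full response while calcium saline lags. For ADP, the remedy would have been to wait, since both diluents give low early readings.

The log answers my question. Although the donors sat beside the machine, every sample rested for at least 35 minutes. That is inside the 30 to 120 minutes for which calcium saline is the recommended diluent, and it satisfies the half-hour wait for ADP. The delays are also tightly grouped.

I will therefore use the areas as recorded, with no correction and no repeat runs. For each age group, I will tabulate the number of participants, the mean and the standard deviation, keeping TRAP and ADP separate. A footnote will give the anticoagulant, diluent and testing interval so that readers know which conditions the values describe.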